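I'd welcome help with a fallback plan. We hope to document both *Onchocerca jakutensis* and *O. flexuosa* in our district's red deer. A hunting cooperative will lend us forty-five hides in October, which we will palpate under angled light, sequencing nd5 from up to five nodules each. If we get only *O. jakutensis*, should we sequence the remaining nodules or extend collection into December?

Both options return to the same portion of a specimen that has already been split. Things anchored in different layers end up in different places, and working harder on one layer cannot restore the others. Immunologists face this with cultured intestine, whose lining sheds into the medium: the lifted tissue can seem unresponsive because the responding cells are still in the dish.

Your dish is the carcass that the hunters keep. *O. jakutensis* nodules come off with the hide, but *O. flexuosa* nodules lie mainly in the back-muscle fascia and stay behind. It could be common in your district and appear on none of your hides.

Spend the effort on joining the hunters when they skin, before anything is trimmed. For each deer, examine the inner hide and then the carcass fascia, from shoulder blades to sacrum and down the thighs. Bag nodules separately by surface, and identify both sets by morphology and nd5. Until then, report *O. flexuosa* as not adequately sampled.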